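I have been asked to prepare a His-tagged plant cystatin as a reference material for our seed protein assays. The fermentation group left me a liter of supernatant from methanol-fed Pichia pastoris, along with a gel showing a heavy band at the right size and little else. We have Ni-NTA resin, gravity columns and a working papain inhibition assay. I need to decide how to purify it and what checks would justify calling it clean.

That gel tempts me to do a quick capture and stop, but it only tells me about proteins. Methanol-induced Pichia can leave a yellow pigment stuck to the product itself. It rides through imidazole and even 1 M NaCl, so I could bottle a single-band standard that is still contaminated.

What I need is a wash with the zwitterionic detergent lauryldimethylamine N-oxide (LDAO) while the cystatin is held on the resin. I cannot just borrow any detergent, since Triton X-100 leaves the color in place and Empigen shifts only some.

My base buffer will be 20 mM Tris, 150 mM NaCl, pH 8.0. I will start with two small portions, omitting step 3 for one.

1. I will dialyze against PBS so that the protein binds well, then load the Ni-NTA.
2. I will run through 20 column volumes (CV) of base buffer with 20 mM imidazole.
3. I will release the pigment with 20 CV of base buffer with 1% LDAO.
4. I will flush out the detergent with 30 CV of plain base buffer.
5. I will elute in base buffer with 300 mM imidazole.

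Then I will match the protein concentrations and take full spectra against elution buffer. Cystatin has no visible chromophore to confuse things, so a broad hump near 400 nm points to pigment. I want a colorless sample with nothing detectable from 350 to 500 nm. If the untreated portion already passes, I can drop the detergent.

Support for this wash is limited to a few related nanobodies, so I must check my own protein by running the LDAO wash on a gel and comparing papain inhibition between eluates. If inhibition suffers, I will try 0.1–0.5% LDAO and rescan, as those strengths are unproven. Hydrophobic interaction chromatography is my fallback. Anyone running a detergent-sensitive assay will also need residual LDAO measured.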